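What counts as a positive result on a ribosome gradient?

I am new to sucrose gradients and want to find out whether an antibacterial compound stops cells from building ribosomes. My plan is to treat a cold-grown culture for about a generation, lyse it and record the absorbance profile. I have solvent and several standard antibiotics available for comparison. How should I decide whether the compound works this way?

Best answer: Most people would look for an extra peak, expecting any antibiotic with a nonribosomal target to leave the profile normal. However, roughly one doubling in vancomycin at 15°C can give E. coli a 40S particle that sediments alongside true 50S precursors. Lysis may be responsible, and the generality is uncertain, so run a cell-wall inhibitor yourself at each time point.

Ask three things of your peak. Does newly labeled RNA enter it within a small fraction of a generation? Does it carry assembly factors? Does its label reach mature ribosomes after washout? Those answers identify a precursor.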